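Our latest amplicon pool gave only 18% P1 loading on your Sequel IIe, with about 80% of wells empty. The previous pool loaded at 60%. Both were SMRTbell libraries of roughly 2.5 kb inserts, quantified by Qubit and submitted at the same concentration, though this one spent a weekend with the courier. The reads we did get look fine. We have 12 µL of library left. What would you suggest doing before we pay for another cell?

Have the library rechecked and freshly bound to polymerase before buying another cell. With 80% empty wells and good reads, it was underloaded, probably because it held fewer sequenceable molecules than Qubit implied. A weekend in transit rarely harms clean DNA.

1. Ask us to compare both runs' internal controls and loading calculations, which uses no library. Poor controls suggest a reagent, cell or instrument fault, or an inhibitor, and warrant discussing a replacement run.
2. Spin the tube down, then use 1 µL for Qubit and 1 µL for a fragment trace. At 2.5 kb, 1 ng/µL is about 0.6 nM. A low concentration or larger size calls for recalculating, while dimers or smearing call for bead cleanup.
3. If both look right, suspect incomplete adapter ligation, since Qubit also counts unligated DNA. Check whether nuclease treatment was done, or treat a small aliquot and measure what survives.
4. If the library passes, binding or cleanup losses are likeliest. We would rebind with fresh reagents and quantify the complex after cleanup, loading at the previous concentration if that explains the shortfall, or two to three times higher otherwise.

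If the library is degraded or poorly ligated, remake it from the original amplicons. First, though, count your reads per sample, as 18% P1 is about 1.4 million productive wells and may already be enough.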